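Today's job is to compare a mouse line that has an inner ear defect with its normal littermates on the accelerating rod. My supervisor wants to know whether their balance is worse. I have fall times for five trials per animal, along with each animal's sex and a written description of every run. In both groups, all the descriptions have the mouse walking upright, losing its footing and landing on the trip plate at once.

Could these times include anything besides walking? They would if mice had clung on and circled with the rod, in which case a difference in holding on could pass for a difference in balance. I would then need to time the first revolution too. But every run here went directly from walking to falling, so both endpoints would give the same number. I will analyze latency to fall by genotype and sex, with trial as a repeated measure, and read shorter latencies as consistent with impaired balance or coordination.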